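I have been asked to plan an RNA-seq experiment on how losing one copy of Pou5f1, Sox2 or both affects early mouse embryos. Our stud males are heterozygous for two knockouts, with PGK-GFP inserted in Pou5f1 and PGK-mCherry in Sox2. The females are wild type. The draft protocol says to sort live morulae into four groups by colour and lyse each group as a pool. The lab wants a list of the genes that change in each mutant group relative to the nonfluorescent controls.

I should move the sort to late blastocysts, around embryonic day 4.5, or else keep the morulae separate and genotype each one. Although both cassettes use PGK, each can become visible only when its host gene turns on strongly. That means around the 8-cell stage at Pou5f1, but only in blastocysts at Sox2.

What would the draft give us? The dark morulae would be about half Sox2 heterozygotes, and the green ones about half double heterozygotes. Every fold change would be measured against contaminated controls, and I could not undo the pooling.

Here is what I need to do.

1. I will take each gene's strong zygotic transcription as its provisional reporter onset. Maternal stores and trace expression do not count.

2. For each colour, I will calculate the visible fraction as p = t × d. Transmission, t, is 0.5, and d is the fraction of carriers I can detect, near zero before onset and near one afterwards.

3. The loci are unlinked, so I expect pG(1 − pR) green only, pR(1 − pG) red only, pG × pR both, and (1 − pG)(1 − pR) dark. Morulae should be half green and half dark. Four equal classes require both onsets.

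4. I will follow individual embryos alongside noncarriers, genotype them to measure d, and choose the earliest stage at which both colours separate cleanly. The first faint signal may come too soon for sorting.

5. Before pooling, I will check that each colour marks about half the embryos. I will also immunostain spare positive and dark embryos for the target proteins, remembering that heterozygotes retain a working copy.

The evidence for this timing is qualitative and limited to two loci, and fluorophore brightness or maturation may contribute. I will therefore finish the pilot before booking the sequencing.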